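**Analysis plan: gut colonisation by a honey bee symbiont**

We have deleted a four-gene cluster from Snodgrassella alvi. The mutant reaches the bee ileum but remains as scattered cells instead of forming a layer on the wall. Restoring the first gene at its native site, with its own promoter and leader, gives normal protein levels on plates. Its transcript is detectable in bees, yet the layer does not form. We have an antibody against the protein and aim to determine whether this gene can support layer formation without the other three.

**Primary measurement.** We will measure protein in bacteria taken from bees. Plate results describe another environment, and transcript does not establish that protein accumulates.

**Sampling.** We will colonise bees in parallel with wild type, the deletion, the single-gene strain and a strain carrying the restored cluster in its original order and spacing. We will dissect ilea when wild type expresses the protein, including a time before the strains diverge if possible.

**Scoring.** Gut samples and plate-grown single-gene cells will be immunostained and imaged identically. Gut-derived deletion cells will define background. We will compare intensity, location and positive fraction separately for scattered and layered cells, using the restored cluster as the benchmark.

**Decisions.** We will declare the gene insufficient only if its protein is properly expressed and the whole cluster rescues. If protein is missing where matched controls have it, we will suspect the construct. If only layered cells normally express it, absence could cause or follow the defect. Both outcomes leave sufficiency unresolved.

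**Limits.** This precaution comes from limited Leishmania evidence. Our staining will test its relevance here.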